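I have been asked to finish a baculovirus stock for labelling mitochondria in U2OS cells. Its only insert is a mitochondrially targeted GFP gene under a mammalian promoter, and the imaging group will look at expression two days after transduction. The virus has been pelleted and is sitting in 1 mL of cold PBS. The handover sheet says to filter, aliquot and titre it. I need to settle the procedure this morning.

Most people would reach for a 0.45 µm syringe filter and then run a reporter titration. Is there any reason for me to do otherwise?

Filtering a concentrate causes trouble when the particles must bring in ready-made soluble protein, held between envelope and nucleocapsid. That delivery can collapse while the titre hardly changes. Here, though, the U2OS cells will make the GFP themselves from the delivered gene. I only need DNA transfer, which tolerates filtration, and the titre measures exactly that. I will follow the sheet.

I will filter the stock in the cabinet, dispense it into sterile tubes and keep it at 4 °C for use within two weeks. For titration, I will add serial dilutions to counted HEK293T cells, spin at 600 × g for 30 minutes, and measure GFP by flow cytometry after 24 hours. Transducing units per mL equal 0.1 times the cell count, divided by the millilitres of stock giving 10% positive cells. That figure goes on the label, and the tubes can go to the imaging group.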